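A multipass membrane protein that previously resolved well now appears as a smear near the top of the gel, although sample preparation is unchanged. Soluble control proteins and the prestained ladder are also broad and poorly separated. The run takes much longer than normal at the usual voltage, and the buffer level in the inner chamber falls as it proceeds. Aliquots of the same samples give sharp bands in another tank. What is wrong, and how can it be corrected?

The inner buffer chamber is almost certainly leaking. As the level falls towards the wells, electrical contact with the gel becomes poor and uneven, slowing the run and spoiling resolution. The broad ladder and the sharp bands in another tank both clear the samples.

1. Confirm the leak by assembling the core, filling only the inner chamber and standing it on dry paper towel for ten minutes.

2. Reseat the gels with the short plates facing inwards and properly against the gasket. Use a correctly oriented buffer dam for a single gel, and check that the cassettes match the core.

3. Clean the gaskets and inspect them for cracks or flattening, replacing any that are damaged. Some are reversible and must face the right way for the cassette type.

4. Check for chipped plates, loose clamps or a cracked core. Swapping parts with the working tank, if compatible, identifies the culprit quickly.

Once the chamber holds its level, rerun with a new gel and fresh running buffer. The usual run time and sharp ladder should return together, with no change to sample preparation.

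Until it is repaired, use the other tank. Alternatively, if the design allows, fill the outer chamber to the same level as the inner one, without flooding over the top, which removes the pressure driving the leak.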